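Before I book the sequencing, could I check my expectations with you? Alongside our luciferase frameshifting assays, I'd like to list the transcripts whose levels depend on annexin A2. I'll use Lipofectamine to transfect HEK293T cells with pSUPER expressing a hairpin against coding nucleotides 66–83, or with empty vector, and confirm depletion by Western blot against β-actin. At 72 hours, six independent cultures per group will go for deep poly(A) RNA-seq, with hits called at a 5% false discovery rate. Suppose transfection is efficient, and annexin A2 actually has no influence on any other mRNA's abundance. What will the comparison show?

At first glance, you should get ANXA2 itself and almost nothing else. If the protein influences no other mRNA, a 5% false discovery rate should leave you with at most a stray hit or two.

That assumes losing annexin A2 is the only difference between the groups, though. Both get Lipofectamine and plasmid, so transfection stress should largely cancel. But only one makes a hairpin. Once processed and loaded into Argonaute, its guide strand will also act like a microRNA, repressing transcripts whose 3′ UTRs match its seed, roughly nucleotides 2–8. A given seven-base match occurs in hundreds of UTRs or more. The passenger strand may add its own targets, and abundant hairpin can compete with endogenous microRNAs. Empty vector reproduces none of this.

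Would those effects be big enough to see? Many would be modest, roughly 10–50% reductions, but efficient transfection, 72 hours and six deeply sequenced cultures per group are well suited to detecting such shifts. They will recur in every replicate, and the false discovery rate won't protect you because the RNA levels really do differ. Your Western can look perfect throughout.

So I'd expect ANXA2 to fall along with a substantial list of other significant changes, roughly dozens to hundreds and possibly more, none caused by losing annexin A2. The downregulated set would probably be enriched for seed matches.

Before booking, I'd add at least one more effective hairpin with a different seed, plus a rescue with hairpin-resistant ANXA2, and keep only changes that are shared between hairpins and reversed by rescue. A non-targeting hairpin improves on empty vector, but it has its own seed and can't cancel yours. As it stands, the design would give you a convincing list even with nothing to find.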